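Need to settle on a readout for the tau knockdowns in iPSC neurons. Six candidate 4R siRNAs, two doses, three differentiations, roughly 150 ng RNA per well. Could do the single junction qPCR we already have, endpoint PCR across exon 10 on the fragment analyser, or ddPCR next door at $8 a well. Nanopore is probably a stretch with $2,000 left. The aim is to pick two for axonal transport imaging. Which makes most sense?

I'd use ddPCR, with 4R and 3R junction probes duplexed in one well and a reference such as TBP in a second. You need both isoforms measured for every siRNA, which your single qPCR can't do, because an isoform-specific siRNA can also raise or lower the isoform it doesn't match. Also, 4R is often scarce in iPSC neurons. Your 36 samples, plus non-targeting controls at both doses and untreated cells, come to 90 wells, or $720 before assays.

Reverse transcribe 100 ng per sample, then try control cDNA at about 1, 5 and 15 ng RNA equivalent per well. Aim for several hundred 4R-positive droplets so that an 80% knockdown remains measurable. If 3R saturates, run it separately on diluted cDNA. Do this pilot first, since barely detectable 4R would call for older neurons or a line expressing more before you image.

If 4R is above roughly 10% of tau, the fragment analyser is a good cheaper option. Use primers in exons 9 and 11 for about 28 cycles, giving products 93 bp apart. Pair it with your qPCR, because a ratio alone can hide loss of both isoforms. I'd skip nanopore.

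Pick the two with the best low-dose knockdown across all three differentiations and the least change in 3R. A modest 3R shift needn't disqualify one, provided 4R falls much further, but check that the transport effect follows 4R loss rather than that shift. Favour different seed sequences, so that a shared transport phenotype is more convincing.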